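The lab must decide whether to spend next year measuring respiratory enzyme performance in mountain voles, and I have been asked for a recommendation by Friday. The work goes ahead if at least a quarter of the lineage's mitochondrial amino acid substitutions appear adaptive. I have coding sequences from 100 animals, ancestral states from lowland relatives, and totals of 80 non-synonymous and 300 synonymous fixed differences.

My recommendation hangs on a = 80 − 300 × PA/(PS + 1), where PA and PS count non-synonymous and synonymous polymorphisms in my chosen window. We need 20 adaptive changes, and a ratio error of just 0.05 moves the answer by 15.

I can't default to 15–75%. These genes are completely linked, so sweeps may carry weakly harmful mutations all the way to fixation. The commonest variants reflect that loosened constraint. If I drop them, we might spend a year studying hitchhikers.

Here is my order of work.

1. I'll tally pA(i) and pS(i), the derived variants found in exactly i voles.
2. My classes will be low (1–14 carriers), medium (15–75) and high (76–99).
3. Each class gets R = ΣpA/(ΣpS + 1), plus WA and WS, the averages of i × pA(i) and i × pS(i), counting empty values of i too.
4. I'll form D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).
5. I'll resample complete sequences, taking percentile intervals for D1 and bias-corrected accelerated intervals for the others.

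A clearly positive D1 shows only susceptibility, so I also need a positive medium-window estimate as evidence of sweeps. Given both, I'll base the decision on 15–99 carriers. D1 well above 0.5 would fit prevalent hitchhiking, though that is no calibrated cutoff. If D3 is also large, widening has a less certain benefit.

With D1 around zero, D2 negative and D3 positive, rival beneficial mutations are lingering at high frequency, and I'll stay with 15–75.

With D2 strongly negative and D3 at or below zero, background selection dominates whatever D1 says. Either window could wrongly sink the project, so I'd consider asymptotic McDonald–Kreitman extrapolation, which handles deleterious but not beneficial polymorphisms.

Friday's memo will show a/80 and the counts for both windows. The guidance comes from simulations of short, fully linked sequences and gives directions of bias only. Synonymous selection and demographic change are untested, so I'll ask about past bottlenecks, which might imitate clonal interference.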